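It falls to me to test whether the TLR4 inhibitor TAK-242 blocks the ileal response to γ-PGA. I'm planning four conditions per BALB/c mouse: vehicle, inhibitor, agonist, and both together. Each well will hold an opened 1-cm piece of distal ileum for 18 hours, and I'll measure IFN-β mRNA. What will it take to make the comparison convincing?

Above all, I need a visible response to block. These explants can lose villi into the medium, and at 18 hours γ-PGA raises IFN-β in the lost villi, with no clear change in wall or Peyer's patches. If, as seems likely, the responding cells depart with the villi, extracting the segment more thoroughly won't bring them back.

Each well therefore gets two tubes. One takes the segment. The other takes the medium and gentle cold PBS washes, spun for 5 minutes at 500 × g and 4 °C. Provided microscopy shows that this brings the villi down, I'll keep those settings and lyse the pellets without delay. I'll also compare their RNA yield and integrity, because if the inhibitor harms the villi, damage could pass for blockade.

All four pieces in a set must share patch status. Patch-free pieces give weaker villus responses and could mimic inhibition.

Using ΔCq = Cq(IFN-β) − Cq(reference), I'll calculate 2^−(agonist ΔCq − matching control ΔCq) per fraction, with and without inhibitor. I'll claim blockade only if villus induction is present and the inhibitor reduces it with RNA quality preserved.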